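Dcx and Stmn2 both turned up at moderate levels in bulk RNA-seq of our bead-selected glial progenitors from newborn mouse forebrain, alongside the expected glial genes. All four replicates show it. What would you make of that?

My best bet is that young neurons or neuroblasts are coming through the selection. Newborn forebrain is full of them, particularly around the subventricular zone, and a modest fraction could give moderate bulk counts. Four matching replicates fit a systematic carryover, especially if you used A2B5, which also binds some neuronal cells.

Some of the signal may be the progenitors' own, since OPCs can express Dcx and low levels of other neuronal genes. RNA from neuronal debris is a less likely contributor.

Check your existing data first. Dlx1, Dlx2 and Sp8 would point to neuroblasts or interneurons, and Neurod2, Neurod6 and Tbr1 to excitatory neurons. If both sets are essentially absent, expression by the glia becomes the better explanation. Then stain a fresh prep a few hours after plating for Dcx with Olig2 or PDGFRα. Bright Dcx cells lacking glial markers mean contamination, double-positive cells mean real expression, and no stained cells suggests debris or untranslated transcript.

For contamination, deplete PSA-NCAM-positive cells first and run a second selection column, or switch to PDGFRα selection if OPCs are what you want. Sorting live singlets is the fallback and also reduces debris. Your current data should still serve for glial-specific genes, but be cautious with differences between samples that track the neuronal markers.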